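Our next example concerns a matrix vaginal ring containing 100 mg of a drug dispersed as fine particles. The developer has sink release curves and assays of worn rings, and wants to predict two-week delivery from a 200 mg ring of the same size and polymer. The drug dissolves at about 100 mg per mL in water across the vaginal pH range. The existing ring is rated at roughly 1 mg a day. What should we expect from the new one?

Scale the measured release by the square root of the loading ratio. For dispersed drug leaving a matrix by diffusion, Q2 ≈ Q1 × √(L2/L1), where Q is cumulative release and L is loading. Doubling the load gives about 1.4 times as much, so a nominal 14 mg becomes about 20 mg.

Why are we entitled to do that? You may recall that poorly soluble drugs can apparently saturate the small volume of vaginal fluid. Their delivery then stops rising with loading, and each loading needs its own slowing factor, calibrated from worn rings.

But look at our solubility. Even half a millilitre could hold about 50 mg, which exceeds the entire fortnight's output with no absorption at all. This fluid stays far from saturation, so the matrix remains in control and we have no ceiling to model.

Make the ordinary checks, then. Release should be roughly linear against the square root of time, solid drug should remain at removal, and the new ring's sink curve should show the expected increase. With those satisfied, report about 40% more drug delivered.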